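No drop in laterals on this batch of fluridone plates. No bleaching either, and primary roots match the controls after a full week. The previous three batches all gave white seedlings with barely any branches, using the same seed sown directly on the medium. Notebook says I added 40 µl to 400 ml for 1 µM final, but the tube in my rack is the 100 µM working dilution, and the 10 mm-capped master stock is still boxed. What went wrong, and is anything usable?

You almost certainly used the working dilution in place of the master. Adding 40 µl of 100 µM to 400 ml gives 10 nM, a hundredfold too little, which fits the green, normally branched seedlings. That volume would be right for a 10 mM master, assuming that is what the boxed tube's label says.

For the repeat:

1. Confirm the master's concentration, thaw it fully, and check for crystals.
2. Add 40 µl of 10 mM stock to 400 ml of medium cooled to about 55 °C, with matching solvent in the controls. Avoid the working dilution, since the 4 ml needed could add 1% solvent.
3. Sow as before, including a leftover plate from a good batch if you have one. Cotyledons should be white within about five days. If the new plates give green seedlings, make fresh stock from powder.

Exclude this batch from your 1 µM results and record it as "probably 10 nM". The controls remain usable, and the treated plates give an informal low-dose observation. Start with new seed, because transferred green seedlings already contain carotenoids and will not match your earlier batches. Storing the working dilution in a different box should prevent another swap.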